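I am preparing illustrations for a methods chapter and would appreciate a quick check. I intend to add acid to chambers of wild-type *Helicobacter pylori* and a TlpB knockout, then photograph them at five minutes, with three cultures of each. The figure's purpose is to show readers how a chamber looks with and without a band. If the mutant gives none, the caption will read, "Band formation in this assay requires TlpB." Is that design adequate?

Yes, your design fits your purpose. Trouble with this assay begins when someone takes an absent band to mean that a mutant cannot detect or escape acid. The TlpB knockout does flee a small acid source within seconds, and receptor redundancy lets every single knockout do so. Someone assigning escape receptors needs early movies and combined deletions for that reason.

Your figure and caption concern the band itself, which is exactly what you will photograph. The knockout really does fail to form one. Whatever mechanism lies behind that failure, the pictures will show the two appearances your readers need to recognize, and the statement about band formation will remain true. A requirement that already shows up in a single knockout has not been masked by redundancy either.

Go ahead with three cultures of each strain, add the acid, and take the photographs at five minutes. Expect a band in wild type and none in the mutant. Place a representative pair next to each other and use the caption as you have written it.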